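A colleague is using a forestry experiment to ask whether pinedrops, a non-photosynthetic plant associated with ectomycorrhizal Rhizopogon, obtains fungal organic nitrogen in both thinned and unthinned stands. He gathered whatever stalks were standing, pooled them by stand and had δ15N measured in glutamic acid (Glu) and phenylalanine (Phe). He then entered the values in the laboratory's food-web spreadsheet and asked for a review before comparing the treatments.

Most people would start as he did, with trophic position = (Glu − Phe + 8.4)/7.6 + 1, expecting a fungus feeder to reach 3 or more. Such plants tend to come out around 1 or below. The fungus lifts Glu, and the plant then lifts Phe, by something like 10–20‰ over fungal tissue, while adding little to Glu. The spreadsheet subtracts one increase from the other, so a low score cannot demonstrate inorganic nutrition in either treatment.

The essential repair is to follow each compound against local references, which means collecting again.

He should place replicate plots of about 2 × 2 m in both treatments and take pinedrops plus several autotrophs from each, without pooling across plots. Organ and stage should be uniform, preferably fresh shoots free of fungus. Older, lignified stalks may be several per mil heavier and could imitate a treatment effect.

Next, he should subtract each plot's autotroph mean from its pinedrops value, obtaining one enrichment for Glu and another for Phe.

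He should then take the same two differences against the fungus. Clean tissue from the partner's truffles is preferable, with heavily colonised roots an approximate alternative. If neither is available, adding 6.5‰ to autotroph Glu and subtracting 0.7‰ from autotroph Phe gives an estimate, but no fresh evidence.

A treatment shows support for organic uptake when both compounds stand clearly above the autotrophs, given their variability, and Phe has risen further from the fungus than Glu has. Enrichments over autotrophs of around 15‰ are plausible, in either order, but are not required. An absence of enrichment gives no support, though inorganic nitrogen can weaken a real signal.

Because these expectations come from little data, he should confirm a trophic position of about 2–3 for the truffles and consult bulk δ13C, δ15N and nitrogen concentration. Greater enrichment after thinning would not mean greater dependence or show carbon gain. Demonstrating transfer itself would take a tracer experiment.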